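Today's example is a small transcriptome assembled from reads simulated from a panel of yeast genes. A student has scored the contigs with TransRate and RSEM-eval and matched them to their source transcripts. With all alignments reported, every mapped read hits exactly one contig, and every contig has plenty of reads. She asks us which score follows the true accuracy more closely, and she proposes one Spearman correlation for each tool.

Should we let her go ahead? Think about when that plan gets you into trouble. If one contig sits inside another, the two compete for reads, and the loser can get a bottom score with a perfectly good sequence. Enough such losers can determine which tool looks better, and then you have to show the comparison both with and without them.

But look at her alignments. Each read has just one place to go, and every contig is well supported. No contig can have lost its reads to a rival. If a tool gives an accurate contig a poor score here, that is part of the performance she wants to measure.

So yes, her plan is right. For each matched contig, she divides correct bases by contig length to get P, and by transcript length to get R. Accuracy is 2PR/(P + R). She correlates each score with that over all matched contigs, averaging tied ranks, and reports the two coefficients, the contig count and a paired bootstrap interval for the difference. One analysis answers her question.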